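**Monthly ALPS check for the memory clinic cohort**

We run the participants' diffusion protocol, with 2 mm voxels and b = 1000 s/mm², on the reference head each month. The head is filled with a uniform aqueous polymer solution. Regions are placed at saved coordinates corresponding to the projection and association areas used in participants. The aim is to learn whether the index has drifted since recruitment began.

A hurried report might blame a high reading on crossing fibres. Those inflate ALPS when left–right axons pass through brain regions, but a uniform solution has no fibres, so use the standard placement.

1. Load the saved regions without a crossing mask, because fixed positions keep months comparable.
2. Check for bubbles, which distort the signal.
3. Calculate (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc). Expect about 1, since diffusion here is equal in all directions.
4. Repeat any reading outside the baseline range, because a persistent shift suggests a scanner or processing change.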